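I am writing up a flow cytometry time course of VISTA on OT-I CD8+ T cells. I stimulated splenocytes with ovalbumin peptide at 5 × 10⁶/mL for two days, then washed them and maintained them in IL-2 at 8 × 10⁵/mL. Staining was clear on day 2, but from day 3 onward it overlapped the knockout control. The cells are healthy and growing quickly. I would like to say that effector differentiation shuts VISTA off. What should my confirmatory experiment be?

Your signal vanished one day after the split, and the split alone could explain that. Mouse CD8+ blasts reseeded under about 3 × 10⁶/mL lose surface VISTA by the next day, while denser ones stay positive for at least three. Activated cells are capable of expressing it beyond two weeks, so simply repeating your schedule could reproduce a culture artifact.

Stain a fresh batch on day 2, then divide it among 96-well plates at 0.5, 1, 2, 3 and 5 × 10⁶ live cells/mL, using 200 µL per well. Stain on days 3 and 5 alongside knockouts. The range matters because the threshold is one laboratory's estimate. If only the sparse wells turn negative, dilution accounts for your curve.

Then redo the full time course at the lowest density that preserves both signal and viability. Restore it at every split: at 3 × 10⁶/mL, 18 million cells go into no more than 6 mL. Check medium color often and feed by equal-volume partial replacement. Consider differentiation as the cause only if VISTA still falls in healthy, dense wells.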